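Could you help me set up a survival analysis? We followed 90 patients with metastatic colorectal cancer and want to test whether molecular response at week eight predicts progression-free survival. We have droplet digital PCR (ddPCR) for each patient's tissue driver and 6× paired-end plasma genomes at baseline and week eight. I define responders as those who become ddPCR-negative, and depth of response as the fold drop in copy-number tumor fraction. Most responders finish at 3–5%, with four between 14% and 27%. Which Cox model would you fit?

What stands out is that your responders form two groups. The cluster at 3–5% may be the estimator's floor, while the four high patients may still have abundant tumor DNA. Both would distort a Cox model, so settle them first.

1. Measure the floor. Put held-out healthy samples and independently known low-burden patient samples through your pipeline, since healthy ones alone can read misleadingly low. ichorCNA can settle near 5% even at your depth with low-purity initialization. In many datasets it goes below 3% or to zero, however, so your cluster needs testing.

2. Correlate tumor fraction with ddPCR within quartiles of the positive allele fractions. Flattening at the bottom supports a plateau.

3. Stop calculating fold changes from plateau values. With a 5% floor, a true fall from 20% to 0.2% looks fourfold when it is a hundredfold. Mark these endpoints unquantifiable, and do not treat zeros as clearance, because they can conceal tumor DNA.

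4. Treat the four high results as plausibly real if they clearly exceed your floor. Losing signal at one driver does not limit total tumor fraction. Compare their profiles with tissue and baseline plasma, and review clinical status up to week eight while blinded to later outcomes. If exp(−300 × ng assayed × expected allele fraction) is negligible, sampling cannot account for the negatives.

5. If you need continuous response depth, add fragment information. Take GC-corrected ratios of 100–150 bp to 151–220 bp fragments per 5 Mb bin. Train a random forest to predict ddPCR allele fraction from their two leading principal components, arm aneuploidy summaries and normal-mixture weights for fragment length. Leave out whole patients during validation and assess low values separately, expecting only moderate accuracy there.

6. Fix the response categories, then fit your model from a week-eight landmark. Keep the discordant patients flagged and show how reclassifying them changes the result, since their status may remain uncertain.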